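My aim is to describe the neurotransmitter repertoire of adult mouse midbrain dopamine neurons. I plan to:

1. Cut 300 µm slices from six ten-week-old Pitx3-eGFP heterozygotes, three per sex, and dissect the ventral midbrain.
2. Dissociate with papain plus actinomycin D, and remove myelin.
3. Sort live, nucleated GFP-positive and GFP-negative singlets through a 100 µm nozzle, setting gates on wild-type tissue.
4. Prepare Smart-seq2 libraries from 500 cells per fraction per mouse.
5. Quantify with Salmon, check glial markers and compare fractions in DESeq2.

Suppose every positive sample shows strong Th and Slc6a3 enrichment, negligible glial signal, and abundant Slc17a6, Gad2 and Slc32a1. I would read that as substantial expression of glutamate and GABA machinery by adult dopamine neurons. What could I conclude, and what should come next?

Each library averages 500 cells, so I have to ask whether the dopamine, glutamate and GABA transcripts come from the same ones. Strong Th and Slc6a3 enrichment shows that the pool contains many dopamine neurons, but it does not identify every cell in it.

Some explanations seem weak. Actinomycin D limits transcription induced by dissociation, and negligible glial signal argues against indiscriminate carryover. Singlet gating reduces doublets, although attached neuronal fragments could remain. Losing one Pitx3 copy seems unlikely to create a wholesale change in transmitter identity.

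The reporter's specificity troubles me more. GFP marks activity at the Pitx3 locus, which need not coincide with a mature dopamine phenotype. The ventral midbrain, particularly near the midline, contains closely related glutamatergic and GABAergic neurons, and some may express Pitx3 with little or no Th or Slc6a3. Those cells would be truly green, pass every gate and carry no glial markers. A minority expressing Slc17a6, Gad2 or Slc32a1 strongly could supply abundant reads in all six mice, and comparison with the negative fraction would not identify their source.

Real coexpression is also plausible, especially Slc17a6 in medial ventral tegmental dopamine neurons. However, abundant Slc32a1 makes me cautious, because most dopamine neurons lack that transporter and can load GABA through VMAT2. Pooled RNA cannot distinguish widespread coexpression from a specialized subset or separate nondopaminergic cells.

I would conclude only that the Pitx3-GFP population contains these transcripts, and I am quite sure that assigning them to dopamine neurons carries a substantial risk of error. My one addition would be multiplex fluorescent in situ hybridization in adult sections from this line, detecting GFP, Th and Slc6a3 together with each candidate across the nigra, ventral tegmental area and midline nuclei. Counting coexpressing cells, including green cells lacking dopamine markers, would show how much of this machinery belongs to dopamine neurons, though it would not establish transmitter release.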